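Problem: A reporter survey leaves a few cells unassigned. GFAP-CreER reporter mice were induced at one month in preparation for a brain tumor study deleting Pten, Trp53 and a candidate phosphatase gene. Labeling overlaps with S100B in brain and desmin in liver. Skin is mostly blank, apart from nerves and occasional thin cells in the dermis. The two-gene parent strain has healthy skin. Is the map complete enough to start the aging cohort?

The usual response is to stain for known GFAP-expressing lineages and call the leftovers Schwann cells. That panel cannot identify endothelium, however many organs it covers.

GFAP-CreER can recombine in a small share of skin endothelial cells. Losing Pten and Trp53 causes no cutaneous vascular lesions, but additionally losing Ptpn12 brings angiosarcoma close to full penetrance. Neither sparse labeling nor a healthy parent strain settles the matter.

1. Use the study's exact tamoxifen regimen, and include uninduced reporter controls.
2. Survey brain and other organs, sectioning even those that look blank. Include head, limb and perianal skin, the favored tumor sites, and the mediastinum.
3. Add CD31 to every panel, beginning with skin. Use PROX1 to distinguish lymphatics.
4. Most importantly, find vessels in the CD31 channel first, then examine each for reporter. Confocal stacks and nuclear ERG help separate lining cells from neighboring glia and pericytes.
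5. At each site, divide double-positive cells by endothelial cells examined. Zero among N gives a 95% upper bound near 3/N, so excluding 0.1% requires about 3,000 cells. Sample multiple sections and animals, because labeling can cluster.
6. If endothelium is labeled, test current driver expression by staining CD31 with Cre or a marker on the transgene. Watch the cohort for dark skin lesions, which may require euthanasia before gliomas develop.
7. Examine any vascular tumor histologically and confirm recombined alleles by PCR. Malignant, CD31-positive, PROX1-negative tissue supports angiosarcoma. Test its origin by deleting the same genes with an endothelial driver such as Tie2-CreER.

The evidence rests on one line, mainly on FVB, so measure your own line, background and induction age. Labeling establishes risk, while tumor formation depends on the genes deleted.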